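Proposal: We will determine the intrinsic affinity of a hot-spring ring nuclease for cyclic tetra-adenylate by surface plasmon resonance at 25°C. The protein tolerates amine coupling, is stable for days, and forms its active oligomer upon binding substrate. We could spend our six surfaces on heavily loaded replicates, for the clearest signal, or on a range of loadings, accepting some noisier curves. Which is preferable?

Review: Most readers would worry about coupling damage, but this protein tolerates the chemistry. My concern is that all disappearance of bound ligand will be assigned to one process. Whenever a second process feeds the same readout, the first is exaggerated. In dilute benzene-degrading cultures, for example, nitrite production overstates early benzene use, probably because other microbes make nitrite while consuming vitamins.

Here, adjacent protomers can probably assemble and cut the ring, even at 25°C. Escaping fragments would be fitted as dissociation, and you would underrate the affinity.

Take the second option. Heavy loading can raise the apparent KD some fiftyfold, and stacking brings no evident compensation, although only one enzyme supports this. Couple twofold dilutions from 1 µM to roughly 30 nM, and run both native ligand and an HPLC-verified non-cleavable analogue on each. Report the value at which the native KD stops falling with density, after confirming that the analogue agrees.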